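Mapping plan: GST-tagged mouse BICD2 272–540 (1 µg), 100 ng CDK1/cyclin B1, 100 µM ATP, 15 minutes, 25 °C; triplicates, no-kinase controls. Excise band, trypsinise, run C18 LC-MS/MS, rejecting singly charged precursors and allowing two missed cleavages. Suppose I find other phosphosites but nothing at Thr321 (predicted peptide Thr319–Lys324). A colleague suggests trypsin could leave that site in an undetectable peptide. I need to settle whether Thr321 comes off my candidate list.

Thr321 stays on the list, because this workflow could easily miss it even if it is well phosphorylated.

The predicted peptide has only six residues, including at least two threonines and a lysine. Something that short and polar, especially with a phosphate, may wash through C18 during loading. If retained, it may be rejected as singly charged or fall below the search's minimum length, often seven residues. Allowing two missed cleavages helps only if trypsin actually leaves enough of those longer forms.

Finding other sites shows that the kinase worked, but says nothing about recovery of this peptide. Triplicates and no-kinase controls share the same blind spot.

First, check whether any peptide covering residue 321 appears, modified or not. Then repeat with a protease predicted from the sequence to give a roughly 10–25-residue peptide there, considering Asp-N, Glu-C or chymotrypsin. Comparing wild type with T321A on a Phos-tag gel would provide an independent check. Drop the site only if good coverage shows it remaining unmodified after kinase treatment.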